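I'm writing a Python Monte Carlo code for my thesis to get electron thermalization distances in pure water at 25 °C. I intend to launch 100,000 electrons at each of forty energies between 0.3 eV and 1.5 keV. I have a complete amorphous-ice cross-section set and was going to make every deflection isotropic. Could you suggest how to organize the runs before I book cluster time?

Build in a second elastic option before booking. Your proposed inputs put slow electrons farther out than radiolysis kinetics suggest. Forcing agreement takes roughly twenty times the ice elastic values, and the bottom and top of your grid would still fit poorly.

Make liquid-derived elastic mean free paths your starting option, sampling deflections from their companion angular distributions. They fit better, although agreement with radiolysis remains partial. Calculate σ = 1/(nλ) with 33.4 molecules per nm³ for n, and leave the inelastic set unchanged.

Different labs get different results, so do four pilot runs covering each elastic option with and without transient anion capture. Capture is an assumption in the liquid, but it also shortens distances at 5–15 eV. Judge the pilots against photoinjection below 2.5 eV, the radiolysis root-mean-square electron–partner separation of 6.9–8.3 nm at 8.0–14.1 eV, and approximate continuous-slowing-down ranges beyond several hundred eV.

Should both options miss, review energy loss, capture and your distance definition. Should ice fit throughout, keep it and report the sensitivity. Should it overshoot while liquid fits better, spend your cluster time on liquid data.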